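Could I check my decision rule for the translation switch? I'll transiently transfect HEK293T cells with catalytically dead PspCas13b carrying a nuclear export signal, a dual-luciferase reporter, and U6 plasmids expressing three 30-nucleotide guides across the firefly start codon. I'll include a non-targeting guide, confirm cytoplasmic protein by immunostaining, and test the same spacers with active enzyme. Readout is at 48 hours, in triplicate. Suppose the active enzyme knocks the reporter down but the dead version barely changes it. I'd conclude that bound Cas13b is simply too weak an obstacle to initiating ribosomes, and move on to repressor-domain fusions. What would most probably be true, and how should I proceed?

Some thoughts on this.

Your rule depends on the active enzyme proving that the dead one sits on the cytoplasmic message, so I'd examine that link first. Knockdown would show that the guides are made and the sites are accessible, which largely dismisses bad spacers. Forty-eight hours is enough for expression, and the start codon is a sensible place to obstruct initiation.

But cleavage needs only a brief encounter, anywhere in the cell, whereas blocking needs most reporter messages to be occupied continuously in the cytoplasm. That makes me look at the U6 promoter, which determines where the guide lives as well as how much is made. Its short transcripts tend to stay in the nucleus, while your export signal keeps the protein mostly outside it. Immunostaining would look perfect even if most of that protein were empty. A small loaded pool, perhaps formed as the protein passes through the nucleus, could give good knockdown yet cover little of the abundant message from a transfected plasmid. If your reporter has an SV40 origin, replication in HEK293T would widen that gap.

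Could ribosomes simply displace the bound protein? They might, but scanning subunits are generally easier to obstruct than elongating ribosomes, and your result would not have tested this. A repressor fusion would also inherit any shortage of guide.

I therefore think too little guide-loaded Cas13b per cytoplasmic message is more probable than an intrinsically weak obstacle, though my confidence is only moderate. Before making fusions, repeat the test in cells already expressing the dead protein, delivering synthetic full-length guides together with a small amount of capped, polyadenylated reporter mRNA. Keep the non-targeting control, and add targeting guide without Cas13b to exclude plain antisense inhibition. If repression appears, improve cytoplasmic guide supply and lower the reporter dose. If it remains absent while active enzyme works in that format, moving to fusions is reasonable.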